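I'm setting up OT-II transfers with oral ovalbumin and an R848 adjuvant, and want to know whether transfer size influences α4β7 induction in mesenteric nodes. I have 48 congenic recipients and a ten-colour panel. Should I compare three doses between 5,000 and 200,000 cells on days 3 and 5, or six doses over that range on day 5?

The second design rests everything on the state of a response several days after its launch. Meanwhile cells divide, die and move, and groups that began differently can end up alike. Pooled screens in embryonic stem cells show the danger. Strong differentiation factors act within a day, but their cells then grow slowly and die more often, so waiting removes the evidence.

Your six doses could therefore trace a beautifully flat line, from which you would wrongly infer that induction is independent of transfer size.

With intraperitoneal ovalbumin plus poly(I:C), day 5 does conceal an effect. Giving 50,000–200,000 OT-II cells instead of 5,000 increases the α4β7+ fraction on day 3, against the expectation from competition, and two days later the increase has disappeared. CXCR5+ frequency and relative egress don't measurably shift. The mechanism is unsettled, so the stem cell comparison concerns timing only, and your route and adjuvant need their own test.

Take the first design: 5,000, 50,000 and 200,000 cells, identically immunized, with eight mice per dose per day. Stay with nodes, as early blood is likely to be too sparse at the lowest dose. Calculate high minus low separately for each day, and use confidence intervals to judge whether a gap opens and closes.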